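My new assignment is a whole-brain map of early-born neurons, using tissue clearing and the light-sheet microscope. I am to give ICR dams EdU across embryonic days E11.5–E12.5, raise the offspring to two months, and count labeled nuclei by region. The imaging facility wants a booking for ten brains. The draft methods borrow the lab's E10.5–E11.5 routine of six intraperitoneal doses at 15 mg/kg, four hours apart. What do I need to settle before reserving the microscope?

A quick booking would assume that the borrowed routine supplies as many adults on my day as it does a day earlier. At E10.5–E11.5, ICR dams injected every four hours raise somewhat more than half their pups to adulthood. At E11.5–E12.5, frequent injections, probably on that same timetable, end with nearly all pups stillborn or abandoned. I could spend a week thinking all was well and then have almost no brains to clear.

The temptation is to pack the doses together, because each pulse marks only a few hours of DNA synthesis. But my map needs two-month-old animals, so survival has to set the schedule, whichever microscope I use.

I will count noon on plug day as E0.5 and give four intraperitoneal injections of 15 mg/kg, six hours apart, across E11.5–E12.5. That produces offspring that reach adulthood. I cannot assume it catches every cell, so the map will show labeled neurons without claiming a full census. I am rewriting the methods today and will confirm the booking when the pups are weaned.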